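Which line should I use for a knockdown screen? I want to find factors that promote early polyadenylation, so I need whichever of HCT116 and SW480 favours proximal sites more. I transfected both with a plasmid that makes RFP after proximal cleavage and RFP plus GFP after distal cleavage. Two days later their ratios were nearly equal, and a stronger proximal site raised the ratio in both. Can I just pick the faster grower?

Best answer: Calling this a tie could put your screen in the wrong line. Transient reporters can hide real differences between lines while still responding properly to site strength. Integrate the same reporter with piggyBac, making three independent pools per line, and select for about two weeks until free plasmid clears. Measure median log2(RFP/GFP) in RFP-positive cells, subtracting each line's value for an integrated control without the proximal site. Choose the higher-scoring line. Evidence for this masking is limited, so confirm the direction with endogenous isoform ratios before screening.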